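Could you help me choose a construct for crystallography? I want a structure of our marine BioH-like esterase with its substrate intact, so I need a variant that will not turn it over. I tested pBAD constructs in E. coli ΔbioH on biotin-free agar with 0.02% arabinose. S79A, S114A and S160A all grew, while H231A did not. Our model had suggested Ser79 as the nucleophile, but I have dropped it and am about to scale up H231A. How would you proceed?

Put Ser79 back on the shortlist before you scale up. Your plates only asked whether a heavily produced protein could support a few hundred biotin molecules per cell, and an esterase can sometimes manage that without its nucleophile.

First, restreak everything with the arabinose left out, using M9, 0.2% glycerol, 0.05% vitamin-free Casamino acids, antibiotic and 0.1 U/mL avidin. Run induced plates and avidin-free biotin plates in parallel. The wild type must grow and the empty vector must fail on the test plate. Use inducer there only if the wild type needs it, and as little as possible. If S79A now fails, its earlier growth fits your model perfectly well.

Next, purify whichever serine mutant fails, along with H231A. Confirm that they are folded, and compare them with the wild type across 3 to 100 nM enzyme.

Finally, incubate each with substrate at your crystallization concentration for the time crystals take to grow. Activity sufficient to rescue induced cells could destroy your ligand. Choose the variant that leaves it intact, or try a double mutant or brief soaks.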